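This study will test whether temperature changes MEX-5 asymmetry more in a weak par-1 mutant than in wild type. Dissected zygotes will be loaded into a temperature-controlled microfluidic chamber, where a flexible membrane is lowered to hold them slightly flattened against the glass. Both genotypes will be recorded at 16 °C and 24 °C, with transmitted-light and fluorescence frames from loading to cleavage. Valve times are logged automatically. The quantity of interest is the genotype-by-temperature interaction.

The membrane starts compressing each zygote at whatever stage it has reached. Pressure during polarity establishment can make weak mutants variable while largely sparing wild type, and colder embryos, which develop more slowly, may be caught younger. Handling could therefore imitate an interaction.

Embryos will be left to polarize in the uterus and loaded promptly after dissection. A scorer blind to fluorescence will examine the transmitted-light frames at membrane lowering. Eligibility in all four groups requires that the maternal pronucleus is already migrating, or that the zygote is older but not past nuclear envelope breakdown. Two visible pronuclei alone will not qualify. Younger or unclear embryos will be replaced, however normally they later develop.

The outcome is (A − B)/(P − B) in the midplane at envelope breakdown, using fixed anterior and posterior windows and untagged-embryo background B. We will model it on genotype, temperature and their interaction.

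The cutoff derives from one allele under coverslips, so we will inspect ratios against stage at membrane lowering. Any shift or extra scatter among the earliest eligible mutants will prompt a later cutoff for all groups, confirmed in new embryos.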